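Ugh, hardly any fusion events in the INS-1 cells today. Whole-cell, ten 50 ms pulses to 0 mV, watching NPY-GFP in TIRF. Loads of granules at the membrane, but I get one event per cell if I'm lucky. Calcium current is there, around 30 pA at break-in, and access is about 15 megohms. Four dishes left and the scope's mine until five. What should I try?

My best bet is too little calcium entry, since 30 pA for 50 ms is a modest stimulus. On the next dish, I'd change the first three things together.

1. Raise bath calcium to 10 mM in HEPES-buffered solution and give ten 200 to 500 ms pulses. Start about a minute after break-in, before the current runs down. Your access is fine.

2. Get the bath to 32 to 35 °C, measured near the cells, because release is poor at room temperature.

3. Use fresh internal with 3 mM MgATP, 0.1 mM cAMP and only 0.05 to 0.1 mM EGTA, since millimolar EGTA suppresses release. Without cAMP, add 2 to 5 µM forskolin to the bath.

Record capacitance if you can. A rise of 50 to 100 fF with few events suggests fusion outside the footprint or missed events, so check focus, image at 10 Hz or faster, and count abrupt disappearances as well as flashes. Pick moderately bright cells.

If that dish stays quiet, dialyse cells in the second with about 1 to 2 µM buffered free calcium, or try 2 to 5 µM ionomycin. If this triggers release, calcium delivery is limiting, so use the last two dishes on cells with the largest currents. If nothing fuses, suspect the culture and thaw an earlier passage.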